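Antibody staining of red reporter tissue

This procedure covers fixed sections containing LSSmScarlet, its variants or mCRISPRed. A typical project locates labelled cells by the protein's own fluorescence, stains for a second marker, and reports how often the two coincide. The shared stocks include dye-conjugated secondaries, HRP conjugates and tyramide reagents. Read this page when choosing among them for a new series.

Plan the stain without a hydrogen peroxide block. Even 0.3% for 15 minutes at room temperature can eliminate the fluorescence of LSSmScarlet proteins, including those that withstand acid and guanidinium. With mCRISPRed, allow for losing about half, which is enough to hide weak expressers.

1. Choose a far-red dye-conjugated secondary by default. It involves no enzyme, so peroxide is unnecessary.
2. Wash three times for 5 minutes in PBS, then incubate for one hour in 5% normal serum with 0.3% Triton X-100 before adding the primary. These starting conditions permeabilise the tissue and limit nonspecific binding.
3. If the marker demands tyramide, pilot it with no peroxide block and include a section given tyramide without HRP conjugate. This reveals whether endogenous activity really interferes. Use well-perfused tissue, since blood contributes much of that background.
4. Keep development brief and test its effect on the reporter. Tyramide buffer typically contains 0.0015–0.003% peroxide, a dose that has not been shown to be harmless.
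5. If the block is unavoidable, give up native fluorescence as a readout after that step. Use a validated anti-reporter antibody from a different species than the other primary, so that the secondaries can distinguish them, and confirm that its epitope survives. Alternatively, capture the reporter before blocking and register the two image sets.
6. Image the same cells before and after the full protocol with unchanged settings. Carry a buffer-only section alongside, because handling and imaging can also reduce signal.
7. Calculate retention as background-subtracted intensity afterwards divided by background-subtracted intensity beforehand. Recount the cells too, because bright survivors can disguise the loss of dim ones.

Evidence is limited on the exact loss in fixed tissue and on other fluorescent protein families. Complete steps 6 and 7 before committing any new series.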